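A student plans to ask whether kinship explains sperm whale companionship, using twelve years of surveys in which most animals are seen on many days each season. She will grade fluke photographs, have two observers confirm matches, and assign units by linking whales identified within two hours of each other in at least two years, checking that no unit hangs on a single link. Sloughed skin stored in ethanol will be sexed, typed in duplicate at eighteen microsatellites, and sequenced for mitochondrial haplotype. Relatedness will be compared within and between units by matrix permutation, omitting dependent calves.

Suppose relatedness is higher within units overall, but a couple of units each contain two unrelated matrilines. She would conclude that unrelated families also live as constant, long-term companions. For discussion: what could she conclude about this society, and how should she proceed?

Her conclusion depends on both the families being unrelated and their companionship being constant. The genetics worry me less. Eighteen microsatellites give noisy estimates for individual pairs, but averages across families, supported by haplotypes, should distinguish close kin from unrelated lines reasonably well. Duplicate typing limits errors from sloughed skin, confirmed photographs limit false matches, and omitting calves removes an obvious inflation of relatedness.

The linking rule deserves some arithmetic. Sperm whale units commonly join other units for hours or days and then separate. Suppose, as a rough illustration, that a family is seen on twenty days each season and is near a particular other family on just 2% of those days. The chance of at least one joint sighting is then about a third per season, and the chance of that happening in at least two of twelve years is about 95%. Families that spend 98% of their time apart would usually be merged. A fixed threshold of two years becomes easier to meet as observations accumulate, so her excellent coverage makes the rule less selective.

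Would checking for single links catch this? I doubt it, because when two families of six meet, they can create up to 36 links at once. The merged unit would look robust after only two encounters. Higher relatedness within units overall offers no protection either, since a couple of mergers would only dilute that pattern. Unrelated families may truly live together, but occasional meetings would produce the same result.

I think she can reasonably conclude that association is structured by kinship, but I am quite confident that the claim of constant companionship risks being an artefact of the rule. Her one change should be to calculate, from the existing sightings, the proportion of observed days that pairs spend together each year, comparing pairs across the two matrilines with pairs within them. Similarly high values sustained across years would support her claim, whereas much lower values would indicate separate units that sometimes meet.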